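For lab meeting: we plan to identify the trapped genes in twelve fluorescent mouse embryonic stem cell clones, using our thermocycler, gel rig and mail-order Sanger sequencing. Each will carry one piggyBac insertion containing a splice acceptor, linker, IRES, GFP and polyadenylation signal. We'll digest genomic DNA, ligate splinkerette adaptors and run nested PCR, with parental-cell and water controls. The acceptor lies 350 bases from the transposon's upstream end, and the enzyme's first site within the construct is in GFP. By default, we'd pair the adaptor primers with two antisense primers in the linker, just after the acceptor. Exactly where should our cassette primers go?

The template is genomic DNA, so the primers must sit on the same restriction fragment as a transposon–genome junction and point towards it. Antisense primers in the linker extend back through the acceptor, across the remaining 350 bases of transposon and into the flanking genome. Splicing removes that upstream stretch from the RNA but has no effect on this template.

The first possible failure is a cut between the primers and the junction, which would attach the adaptor to construct sequence alone. The enzyme's first internal site is in GFP, downstream of the linker, so the fragment runs unbroken from an upstream genomic site through both primer sites. An adaptor will also ligate at the GFP end, but the cassette primers point away from it, and the splinkerette design suppresses amplification by adaptor primers alone.

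The next concern is length. Roughly 400 bases of each product will be construct. With a typical four-base cutter, the flank adds a few hundred more, which is easily amplified. A Sanger read of 700 to 900 good bases from the inner primer crosses the TTAA junction with about 300 to 500 to spare, whereas a few dozen nonrepetitive bases usually locate an insertion. Primers at the transposon's tip would read further into the flank, but that would seldom change an identification.

Finally, splice acceptors are often derived from mouse genes, so primers within one could bind the endogenous copy. These primers lie in the linker, nesting adds specificity, and the parental control would expose endogenous products. With one insertion per clone, mixed junction traces are also unlikely.

The default placement carries little risk and should stand. Both cassette primers go in the linker just after the acceptor, in antisense orientation, with the first-round primer nearer the IRES and the nested primer nearer the acceptor. The nested primer also serves for sequencing.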